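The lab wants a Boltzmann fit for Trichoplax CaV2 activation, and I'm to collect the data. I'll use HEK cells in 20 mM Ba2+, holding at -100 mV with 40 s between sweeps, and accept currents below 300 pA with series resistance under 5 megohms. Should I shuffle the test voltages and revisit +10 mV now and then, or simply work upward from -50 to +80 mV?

Series resistance comes to mind first, but those limits keep the error within 1.5 mV. The choice really turns on whether a reading depends on how many came before it. If it does, an orderly scan converts that dependence into a smooth bias, while shuffling converts it into scatter.

Here it does. Working upward would leave the positive voltages undersized, and I'd probably get a handsome fit with too negative a midpoint. Shuffling is better, since the repeated +10 mV steps would expose the change, but the individual points would still be wrong.

I need to stop the loss itself. Trichoplax CaV2 gives progressively less Ba2+ current as pulses accumulate, and stretching my rests to 60 s at -100 mV won't cure it. There's no known explanation, though a brief, strong hyperpolarisation is known to work.

So I'll shuffle, and place a 50 ms prepulse to -200 mV directly ahead of every 200 ms test step, reference steps included. I'll follow the leak in case the seal suffers, and fit only cells whose +10 mV responses stay constant from start to finish.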